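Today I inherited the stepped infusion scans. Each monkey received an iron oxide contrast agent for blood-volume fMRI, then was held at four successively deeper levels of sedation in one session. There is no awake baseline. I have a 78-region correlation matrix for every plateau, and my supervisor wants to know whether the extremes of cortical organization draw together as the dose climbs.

I need the slope of principal gradient range against dose. On an atlas this coarse, a flat slope could simply reflect the default pairing of normalized angle and 10% density. I am therefore committing now to cosine at 10% for the main fit, with normalized angle at 10%, 50% and 90% beside it. Tuning alpha would buy little, so 0.5 will do. Each setting gets its own standardized slope, and all get reported. Cosine's advantage is only thinly supported, so I want to see the slopes share a sign.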